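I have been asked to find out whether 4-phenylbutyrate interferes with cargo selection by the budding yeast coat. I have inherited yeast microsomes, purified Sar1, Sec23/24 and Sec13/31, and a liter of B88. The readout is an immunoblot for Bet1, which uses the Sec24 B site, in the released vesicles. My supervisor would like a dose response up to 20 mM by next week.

Ordinarily I would just add drug to B88, but that would put a weak carboxylate ligand up against roughly 160 mM acetate. Acetate can bind the B-site arginines as well, so Bet1 capture might start low and the drug might look feebler than it is.

I will remake the buffer with KCl and MgCl2 replacing the two acetate salts. The microsomes get their final wash and resuspension in it, and I will exchange every coat protein into chloride. Each tube gets enough NaCl to bring drug plus NaCl to 20 mM.

Chloride supports budding from permeabilized mammalian cells, but I should not assume it for my microsomes. I will keep the sorbitol and first confirm that release depends on coat. I also need a B-site mutant to define full blockade, and several cargoes independent of that site, so I can divide Bet1's treated/control ratio by their mean ratio.

I do not know how much acetate matters in yeast. Running both buffers at matched ionic strength, with and without drug, will tell me.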